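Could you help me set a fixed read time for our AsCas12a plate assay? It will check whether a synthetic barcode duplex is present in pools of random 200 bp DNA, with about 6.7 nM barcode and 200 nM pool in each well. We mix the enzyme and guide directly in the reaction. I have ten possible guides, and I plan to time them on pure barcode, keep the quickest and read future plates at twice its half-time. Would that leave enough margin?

Both the guide and the read time need to come from wells containing the pool. Random DNA slows AsCas12a detection severalfold more with some guides than with others, so your winner on pure barcode can fall behind, and positive wells could still look dim at your deadline.

Start with the seed, which is the first eight spacer bases. Purine-rich seeds are generally slowed least, and low GC content seems to help. Shortlist on those features and drop strongly structured spacers. Even a purine-rich seed can be slowed threefold, so a standard safety factor cannot replace measurement.

Run the shortlist in triplicate with and without 200 nM barcode-free pool, including no-target controls. Keep your usual assembly, adding guide and target last. Read fluorescence every minute for 16 hours at 37°C, subtract the controls and record when each trace first exceeds half its maximum.

Keep the guide with the shortest half-time in the pool. Set your read time from that guide's pool-containing traces, at a point where all positive replicates stand well clear of the controls.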